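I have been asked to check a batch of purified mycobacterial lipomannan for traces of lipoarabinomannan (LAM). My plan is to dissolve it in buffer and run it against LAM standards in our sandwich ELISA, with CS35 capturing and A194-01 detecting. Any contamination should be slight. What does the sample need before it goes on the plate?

Running it untreated could waste signal. Purified M. tuberculosis LAM saturates this sandwich with roughly 8- to 10-fold less material once deacylated, so I hope for better trace detection too, though that needs measuring in lipomannan.

I'll spike lipomannan with LAM, treat half with 0.25 N NaOH, neutralize, desalt, and compare detection limits against the mock-treated half at equal recovered carbohydrate. I'll keep antibody capture, since deacylation slashes the CS35 signal on directly coated plastic. An unchanged or worse limit would send me back to native samples. Otherwise, I'll deacylate both samples and standards.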